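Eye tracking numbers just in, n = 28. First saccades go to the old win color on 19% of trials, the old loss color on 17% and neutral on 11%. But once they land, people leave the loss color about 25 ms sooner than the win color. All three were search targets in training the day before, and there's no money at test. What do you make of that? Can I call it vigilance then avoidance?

I wouldn't call it that yet. The vigilance half looks plausible, provided 17% versus 11% holds up in a paired test. But avoidance means leaving the loss color sooner than neutral, and your 25 ms is relative to the win color. My bet is that both colors attract the eyes and the win color holds them longer.

Neutral dwell time is the deciding comparison. If loss is reliably shorter than neutral, your label is defensible. If loss resembles neutral and win is longer, you have delayed disengagement from reward. If both are longer, both hold attention to different degrees.

Check how many fixations sit behind those means. With 100 trials per color, you'd have only 11 to 19 per person in each. I'd fit a trial-level mixed model to log dwell time, including saccade latency and landing error, because very fast or off-center saccades tend to be corrected quickly. Fewer returns to the loss color than to neutral would also support avoidance, as would below-neutral capture among the slowest first saccades. Label these analyses exploratory if they were unplanned, and don't interpret 19% versus 17% without its interval.

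Check your training payoffs too. If finding the loss color quickly reduced the deduction, looking at it paid, so its pull may reflect relative reward rather than vigilance. A follow-up could test that by putting the loss on most correct responses to that color, scoring all misses as zero and equating correct counts across colors.

For now, assuming the contrasts hold, you could write: "Both gain- and loss-associated colors captured gaze more often than a neutral former target, but gaze left the loss color sooner than the gain color." Getting that a day later, with no money at stake, is a good result already.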